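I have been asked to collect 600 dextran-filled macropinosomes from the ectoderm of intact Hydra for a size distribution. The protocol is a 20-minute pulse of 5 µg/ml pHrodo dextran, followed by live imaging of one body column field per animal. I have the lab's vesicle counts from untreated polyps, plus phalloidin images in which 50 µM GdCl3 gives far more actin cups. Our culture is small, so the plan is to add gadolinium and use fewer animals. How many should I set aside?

What I need is vesicles, and the gadolinium images show cups. At steady state, cup number is initiation rate times lifetime, while vesicle production is initiation rate times the fraction that close. Cups that stall or abort could crowd an image and deliver nothing. In intact Hydra, this dose markedly increases cups without a detectable increase in filled macropinosomes after a 20-minute pulse. If I cut animals for an assumed fourfold gain, I should expect about a quarter of my target.

So I will work in this order.

1. I will take my yield only from dextran retained after washing.
2. I will calculate animals as 600 divided by control vesicles per animal, for the same imaged area. If controls average ten per field, that means 60 animals, with or without gadolinium. This is the decision that matters most.
3. I will use baselines from intact polyps. Amputated columns threaded on a filament have roughly ten times as many cups per cell, and gadolinium adds no clear increase there.
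4. I will lower the number only if a cargo pilot shows a gain. That takes at least three independent preparations of about ten animals per condition, pulsed in parallel, washed, relaxed in 2% urethane and imaged immediately, because urethane is cytotoxic. I will analyze animals as nested within preparations.
5. I will check vesicle yield in the first treated batch. If cups and cargo disagree, I will film actin and dextran together, fast enough to resolve a cup's roughly two-minute life, and score the fraction leaving a filled vesicle. A pH-insensitive dextran will test whether poor acidification is hiding vesicles from pHrodo.

The uptake evidence is thin and covers one dose and pulse length, so a modest gain remains possible, and the cause of the mismatch is unresolved. For now, I am reserving the full control number.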